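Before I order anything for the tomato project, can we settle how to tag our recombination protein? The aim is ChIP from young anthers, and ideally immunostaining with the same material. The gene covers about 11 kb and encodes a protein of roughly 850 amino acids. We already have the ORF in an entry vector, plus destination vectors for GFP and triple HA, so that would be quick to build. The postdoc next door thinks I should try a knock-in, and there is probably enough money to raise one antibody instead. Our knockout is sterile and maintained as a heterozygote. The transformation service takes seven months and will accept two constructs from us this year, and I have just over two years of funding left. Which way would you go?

I'd use both slots for tagged genomic constructs under the native promoter, transform them into your knockout background, and start the antibody now. I'd skip the knock-in, because precise insertion in tomato is still inefficient and you only have time for one comfortable round of transformation.

The ORF is quicker to clone, but meiotic genes can complement poorly without their introns, and 35S is unreliable in meiocytes. An extra month of cloning is cheap against a seven-month wait.

- Include the whole gene, with 2 to 3 kb upstream and about 1 kb downstream. Assemble it from a few fragments and sequence the entire plasmid.
- Use triple HA, at the N terminus in one construct and the C terminus in the other. It's small and has good ChIP-grade antibodies. If work on orthologues already shows which end tolerates a tag, make HA and GFP versions at that end instead.
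- Ask now whether the service will take seed from heterozygotes and use genotyped seedlings. Homozygous knockout explants would let you see restored fertility in the T0, at around month twelve. With heterozygotes, you'll need the T1, roughly five months later.
- Request ten or more independent events per construct, check that they're diploid, and keep two or three that restore both seed set and normal chromosome behaviour at meiosis.

For the antibody, express a distinctive 200 to 300 residue region from your existing ORF, immunise two animals if the budget allows, and affinity purify. Choose a host compatible with your co-staining antibodies. It should arrive in four to six months and can be validated on wild-type versus knockout anthers. It may not work for ChIP, but could give you cytology early and is your fallback if both tags fail.

While you wait, calibrate bud length against meiotic stage and optimise fixation and sonication, stockpiling untagged anthers as your HA control. Material will probably limit the ChIP, so multiply rescued plants from cuttings as soon as you have them.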